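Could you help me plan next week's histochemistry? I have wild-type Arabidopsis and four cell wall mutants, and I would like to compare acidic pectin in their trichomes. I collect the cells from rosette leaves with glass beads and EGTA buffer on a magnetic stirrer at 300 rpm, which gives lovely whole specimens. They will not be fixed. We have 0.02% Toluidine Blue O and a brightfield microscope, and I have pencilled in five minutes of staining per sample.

The most important change is to allow about an hour in the dye. A few minutes will colour sections or vortexed trichomes, but most stirred ones are still transparent or faint by then. They are probably less injured and thus less permeable, though this has not been proved. Your schedule could make all five lines look short of pectin.

Here is how I would run the week.

1. Harvest all five lines with identical stirring speed and duration, and rinse the cells. Vortex an extra wild-type batch to confirm that the dye works.
2. Set up closed tubes containing 20 µL of suspension and 20 µL of your aqueous 0.02% (w/v) dye, which makes 0.01%. Keep them dark at room temperature.
3. On the first day, examine wild type and a few contrasting mutants after 5, 30, 60 and 120 minutes. The support for an hour is only qualitative, so find a time when the stained fraction has stopped rising in all of them.
4. Stain the full set for that one time, expecting it to be around 60 minutes.
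5. Mount in water and classify whole trichomes under brightfield as pink-purple, blue-green, mixed or faint/unstained. Divide each count by the total examined. Leaving out pale cells or scoring just broken ends could turn this into a comparison of damage.
6. If many cells are still pale, give them longer before blaming the mutation or extraction by EGTA. Ruthenium Red offers an independent pectin check that is not visibly sensitive to the release method.

Both even and speckled pink-purple indicate acidic pectin. You may see no blue-green, which does not rule out a little lignin, so use a permanganate-based stain if you need to know. Disregard attached clumps, which are probably leaf debris. A sucrose gradient would reduce them, but it would not speed up staining.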